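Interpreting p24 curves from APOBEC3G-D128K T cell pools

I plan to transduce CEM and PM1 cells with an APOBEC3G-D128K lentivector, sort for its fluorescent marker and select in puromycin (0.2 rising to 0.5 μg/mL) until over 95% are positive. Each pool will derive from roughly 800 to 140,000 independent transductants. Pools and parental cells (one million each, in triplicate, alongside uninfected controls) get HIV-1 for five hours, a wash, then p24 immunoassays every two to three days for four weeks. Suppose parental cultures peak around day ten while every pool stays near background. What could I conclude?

If I imagine these curves misleading me, the step to suspect is making the pools, because the parental cells never went through transduction, sorting or selection. Could I have enriched cells that simply cannot support HIV-1, perhaps through low CD4 or coreceptor expression?

That is a real danger with single clones, but each pool has at least about 800 founders, and neither fluorescence nor puromycin resistance has an obvious link to receptor loss. Transduction itself demands cells that support reverse transcription and integration. To keep p24 flat for four weeks, resistant variants would have to displace nearly all susceptible cells, since a sizeable susceptible minority should give a delayed rise. That would have to happen in every pool, in two cell lines. I find it very unlikely.

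Could the pools just be too unhealthy to produce virus? They would need a severe, lasting defect, which I would see when passaging them and their uninfected controls.

So I would conclude that the vector strongly suppresses spreading infection by this strain, at this dose, in both lines for four weeks, most plausibly through APOBEC3G-D128K escaping Vif and disabling progeny virions. The parental peak shows that the inoculum and assay worked. I would not claim that initial infection was blocked, that no infected cells remain, or that escape is impossible. A marker-only pool and G-to-A hypermutation in proviral DNA would strengthen the mechanistic attribution, but the reading of protection stands.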